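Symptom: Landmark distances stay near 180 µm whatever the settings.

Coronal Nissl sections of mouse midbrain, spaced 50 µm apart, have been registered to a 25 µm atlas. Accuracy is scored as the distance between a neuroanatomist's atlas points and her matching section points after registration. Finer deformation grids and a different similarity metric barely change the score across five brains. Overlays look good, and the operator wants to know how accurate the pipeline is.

Likely cause: The score may mostly measure the neuroanatomist. Marking error can exceed registration error severalfold, and remarking leaves habitual mistakes hidden.

Test: Give both her and the pipeline a stack with a known answer. Reslice the atlas at a typical oblique angle every 50 µm and remove incomplete ends. Apply random rotations and shifts, starting with limits of 2.5° and 10 pixels, plus warps from real runs and a contrast change. Store the true section-to-atlas mapping G. For about 20 landmarks a, confirm that their true stack positions s map back within 25 µm.

Estimate T with the full, unchanged pipeline. Have her browse the unregistered stack blind and place marks h. Tabulate |G(h) − a| for the annotator, |T(s) − G(s)| for the algorithm and |T(h) − a| for both, multiplying 3D voxel distances by 25 µm.

Action: If annotator error is near 180 µm, stop tuning against this score, which has probably reached her limit. If it is far smaller, recheck overlays for misregistration or ambiguous anatomy. Do not subtract the two. Publish all three distributions beside each brain's combined score, noting that intact, atlas-derived slices favour the algorithm.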